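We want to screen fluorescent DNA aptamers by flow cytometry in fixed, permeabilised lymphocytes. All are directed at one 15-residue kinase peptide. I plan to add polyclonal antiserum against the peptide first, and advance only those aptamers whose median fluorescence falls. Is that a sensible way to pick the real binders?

You could lose real binders, because polyclonal antibodies can leave an aptamer's site free even on 15 residues. Such escape is known for PTEN in fixed mouse cerebellum, so check for it in your cells.

Offer each unblocked aptamer to protein A beads carrying immune or pre-immune antibodies, with and without peptide, and measure retained DNA by real-time PCR. Enrichment requiring both peptide and immune antibody means failed blocking is no ground for rejection. Advance those candidates to recombinant protein competition, pull-down and, as the stronger specificity test, knockout cells.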